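When Streptococcus agalactiae grows better after a few nights in defined medium, it is easy to say that the cells have simply adjusted. They may instead have been displaced. The medium can select mutants in a regulator of fatty acid production, possibly because it supplies no fatty acids.

Root bacteria offer another trap. Some Rhizobium isolates lose a marker plasmid as they multiply without antibiotic, so counting marked colonies makes a strong competitor look feeble. In each case, the population changes genetically between being set up and being measured.

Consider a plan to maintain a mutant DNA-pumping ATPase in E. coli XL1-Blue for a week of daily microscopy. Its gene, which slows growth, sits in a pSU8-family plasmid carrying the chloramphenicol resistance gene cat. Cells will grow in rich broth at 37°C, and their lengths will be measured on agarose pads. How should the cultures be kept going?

A week is ample time for struggling cells to be outbred by luckier relatives. Daily subculture would resemble the streptococcal overnights, and resistance, like the Rhizobium marker, would be an unreliable guide to what is in the flask. Later images could show the best survivors and understate the protein's effects.

The comparison has a limit: the root bacteria change when the drug is absent, whereas here the drug itself does the choosing. At an ordinary 25–40 µg/ml, chloramphenicol can favour plasmids in which IS10, a mobile piece of host DNA, has settled just before cat, probably increasing its expression. The cloned gene remains perfect while the backbone grows by 1.3 kb.

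Select at about 10 µg/ml from the first plate, after verifying that this suppresses plasmid-free cells. Start each day's culture from an early frozen stock. Because gentle selection only lowers the risk, also digest plasmid from the imaged cultures and compare its backbone with the original.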